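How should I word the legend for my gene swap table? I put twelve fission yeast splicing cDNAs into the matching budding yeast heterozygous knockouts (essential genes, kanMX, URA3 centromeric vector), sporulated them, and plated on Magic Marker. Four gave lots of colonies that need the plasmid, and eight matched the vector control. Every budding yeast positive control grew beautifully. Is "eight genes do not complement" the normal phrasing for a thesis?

Best answer: For now you can only write "negative by plating." Something like a third of genes that really complement can look dead in that assay. Partial rescuers can disappear among background colonies, and even native genes sometimes fail. Your beautiful controls say nothing about whether you could see weak rescue.

To earn the stronger wording, pull tetrads from all eight, plus both controls, onto rich medium. Do twenty apiece, then more as needed to reach roughly fifteen wild-type spores with the plasmid. Give them a week, and don't dismiss runts or tetrads with only three survivors. Any spore that grows on G418 and uracil dropout but not on 5-FOA carries the deletion and needs your plasmid.

If those keep turning up, write "complements," adding "partial" if they are reliably smaller than native-rescued spores. If there are none and the native gene rescues, write "does not complement." Use "unresolved" when native rescue fails or vector-only deletion spores live.

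That one-third figure has little data behind it, and other labs' experience is mixed. Give each assay its own column and see how often yours disagree.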